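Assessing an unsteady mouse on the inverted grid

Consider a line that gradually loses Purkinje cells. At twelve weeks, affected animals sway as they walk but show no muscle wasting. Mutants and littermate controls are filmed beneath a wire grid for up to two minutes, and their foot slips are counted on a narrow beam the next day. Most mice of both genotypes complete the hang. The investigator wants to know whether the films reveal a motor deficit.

What the camera records probably reflects how much support each animal can spare. Healthy mice clamber about, sometimes suspended by the forelimbs alone, while ataxic mice keep their hindpaws on the wire and halt. Both can finish the trial, so latency may miss the deficit, and penalising every lifted foot can reverse the ranking.

Working blind, count the occasions when the hindpaws leave while the forepaws hold. Provisionally interpret a higher count as better function, and never include it among errors. Expect a few per healthy mouse and almost none in ataxic animals. List missed grasps and grip losses ending in falls separately, and record forelimb releases without assigning a direction.

Next, count and time the halts, reading more as worse. Many last under 3 s, so try a 1 s minimum and fix it on coded pilot films. Report latency and the number reaching the cutoff, and divide scores by hang time where that varies.

This interpretation has limited support and cannot exclude fatigue or reduced exploration. Verify it with Spearman correlations against beam slips within each genotype, and reconsider it if releases accompany slips, early falls or marked weakness.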